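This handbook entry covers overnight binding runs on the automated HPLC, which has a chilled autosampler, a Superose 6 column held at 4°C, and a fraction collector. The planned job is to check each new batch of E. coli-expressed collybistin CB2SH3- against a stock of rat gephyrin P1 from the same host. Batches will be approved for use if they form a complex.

The detail that matters is which size pool supplies the gephyrin stock. Clean trimers in plain buffer show no complex by size exclusion, so good collybistin would be rejected.

1. When purifying gephyrin, store the higher oligomers (about 1.2 MDa by elution) apart from the trimers. They resemble aggregate, but they assemble without lipid.
2. Put 1.5 nmol each of oligomeric gephyrin and collybistin into 90 µL. Keep this amount, because behavior at other concentrations is unknown.
3. Include 1.5 nmol of Folch fraction I in dodecyl maltoside (DDM), since oligomers with lipid produce the most complex. If only trimers remain, this addition is essential, and DDM alone is no substitute.
4. Allow 30 minutes on ice for assembly, then inject into buffer containing 0.01% DDM.
5. Queue each protein separately with the same lipid, because Folch moves collybistin's peak and aggregates also reach the void.
6. Run the void fractions on a gel, since absorbance cannot identify the proteins. Approve the batch if both are present and neither alone gives a comparable void peak.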